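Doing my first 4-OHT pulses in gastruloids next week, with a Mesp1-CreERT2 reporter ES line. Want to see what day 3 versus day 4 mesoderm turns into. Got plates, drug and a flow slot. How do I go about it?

I'd give separate sets of gastruloids 500 nM 4-OHT for six hours, starting at 72 or 96 hours, and analyse both at 120 hours.

- Aggregate about 300 cells in 40 µl N2B27 per low-attachment U-bottom well, with 3 µM CHIR from 48 to 72 hours.
- Make 10 mM 4-OHT in ethanol, store it dark at −20°C, and warm it to redissolve before diluting.
- End each pulse with three warm washes and a fresh plate, since carryover extends labelling.
- Include vehicle controls for leakiness, continuous 4-OHT for maximum labelling, and parental cells for gating.
- Pool 16 to 24 gastruloids per condition, dissociate with Accutase, filter and add a viability dye. PDGFRα, FLK1 and CD31 make a useful starting panel.

Fix a few intact to see where the label sits, and compare fates as fractions of labelled cells across three independent runs. Cre levels may differ between days, so fewer labelled cells needn't mean a smaller contribution. Expect relatively more cardiac and endothelial cells from day 3, and more somitic cells from day 4.

If you want cardiomyocytes, extend to 168 hours with shaking, adding 30 ng/ml bFGF, 5 ng/ml VEGF and 0.5 mM ascorbic acid from 96 hours, then stain for cTnT.

Add 100 nM and 1 µM groups this first time, and keep the lowest dose that labels well with normal elongation. If all are weak, pulse for 12 hours.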